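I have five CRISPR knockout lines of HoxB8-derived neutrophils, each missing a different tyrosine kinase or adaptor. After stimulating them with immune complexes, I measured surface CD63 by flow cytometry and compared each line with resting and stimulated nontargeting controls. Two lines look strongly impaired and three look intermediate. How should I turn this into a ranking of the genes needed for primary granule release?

Repeat the experiment, measuring supernatant myeloperoxidase (MPO) by ELISA. Your intermediate lines could be completely blocked, because other vesicles carry CD63 and can leave about half the staining. Evidence for this is limited, and the gap varies by pathway, so compare both readouts in every line.

Give each knockout its own unstimulated wells too, or reduced resting CD63 will masquerade as inhibition. Compute 100 × [1 − (knockout stimulated − knockout resting) / (control stimulated − control resting)]. Rank viable lines on mean MPO inhibition from three or more independent experiments.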